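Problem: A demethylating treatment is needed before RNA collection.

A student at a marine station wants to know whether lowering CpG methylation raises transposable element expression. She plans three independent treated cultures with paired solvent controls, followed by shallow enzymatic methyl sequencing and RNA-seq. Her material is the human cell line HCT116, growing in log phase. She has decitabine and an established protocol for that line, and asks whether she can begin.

Most people would use decitabine at the established dose, and that is correct here. Borrowing a mammalian treatment becomes unreliable when it is moved into invertebrate embryos, where cytidine analogs may halt development while barely lowering methylation, so several compounds must be piloted. This student has dividing human cells of the very line for which the protocol was written. She needs no compound screen. She should follow the protocol, replace the unstable drug daily, monitor viability, confirm the loss with her planned methylation sequencing, and proceed to RNA-seq.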